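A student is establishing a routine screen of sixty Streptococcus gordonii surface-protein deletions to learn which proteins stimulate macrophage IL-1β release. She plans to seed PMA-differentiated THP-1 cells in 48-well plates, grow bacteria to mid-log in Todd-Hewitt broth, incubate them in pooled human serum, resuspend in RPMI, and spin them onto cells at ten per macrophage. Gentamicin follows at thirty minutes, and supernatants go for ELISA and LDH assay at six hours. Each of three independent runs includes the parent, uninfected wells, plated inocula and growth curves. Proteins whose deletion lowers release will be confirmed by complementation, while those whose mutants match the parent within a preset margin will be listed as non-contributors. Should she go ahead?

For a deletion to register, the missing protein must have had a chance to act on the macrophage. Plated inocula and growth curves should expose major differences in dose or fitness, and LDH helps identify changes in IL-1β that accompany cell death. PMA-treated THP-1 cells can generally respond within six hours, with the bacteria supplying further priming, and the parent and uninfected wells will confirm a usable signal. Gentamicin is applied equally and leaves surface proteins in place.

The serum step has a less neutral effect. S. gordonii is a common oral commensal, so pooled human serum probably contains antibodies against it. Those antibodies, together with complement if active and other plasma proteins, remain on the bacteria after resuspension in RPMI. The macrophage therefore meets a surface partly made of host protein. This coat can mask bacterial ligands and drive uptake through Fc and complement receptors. The question is then whether equal inocula still give equal doses inside the cells. Each deletion changes the surface being coated and grasped, and only ingested bacteria escape gentamicin. A mutant that attracts more opsonin could enter in greater numbers, offsetting weaker stimulation and being listed as a non-contributor. Reduced entry could exaggerate a contribution. Dropping serum would leave differences in adhesion, and how closely IL-1β follows load here is itself uncertain.

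She should therefore proceed only with two changes. The first is to measure uptake beside release for the parent and every mutant, with and without serum, by plating lysates of washed parallel wells after about an hour in gentamicin. The second is to retest any mutant with altered uptake at inocula that match the parent's intracellular load, even if its release looked normal. Until then, that protein's contribution remains unresolved.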